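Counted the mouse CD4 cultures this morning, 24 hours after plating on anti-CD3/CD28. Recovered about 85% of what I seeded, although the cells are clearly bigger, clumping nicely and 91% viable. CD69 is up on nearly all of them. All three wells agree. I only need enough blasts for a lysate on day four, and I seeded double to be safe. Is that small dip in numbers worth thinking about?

No, that dip is normal. Mouse CD4 cells spend the first day growing and usually don't divide until around 36 to 48 hours. Meanwhile, a few die from the isolation, and others stick to the well or hide in clumps when you count. A 15% difference is also close to ordinary counting error. Bigger cells, 91% viability and nearly uniform CD69 in all three wells mean the activation worked.

From here, the main job is keeping them fed:

1. Leave them alone today. Further counts just break up the clusters and cost you cells.

2. At about 48 hours, resuspend them and move them to uncoated wells, unless your experiment needs continuous stimulation. Aim for 0.5 to 1 million cells per mL in complete RPMI with 50 µM 2-mercaptoethanol and your usual IL-2 (20 to 50 U/mL is typical).

3. On day three, count and split back to that density, since blasts can now double twice in a day and exhaust the medium overnight. If it turns yellow sooner, feed them then.

4. On day four, wash twice in cold PBS to remove serum protein. Lyse on ice at about 10 million cells per 100 to 200 µL of RIPA with protease inhibitors, adding phosphatase inhibitors if you need phosphoproteins.

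You should have several times your starting number by then, so seeding double leaves plenty of margin. Snap-freeze any surplus as washed pellets and keep them at minus 80 for a repeat blot.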